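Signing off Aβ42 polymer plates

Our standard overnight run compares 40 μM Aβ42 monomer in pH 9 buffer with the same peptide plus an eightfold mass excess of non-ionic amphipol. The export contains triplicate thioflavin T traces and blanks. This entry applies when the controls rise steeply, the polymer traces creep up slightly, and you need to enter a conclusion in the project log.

A hasty entry of "aggregation blocked" could describe a well full of fibrils. The polymer may coat them and exclude dye, although that mechanism is unproven and the evidence is limited.

1. Record the assembly order. Monomer given amphipol can fibrillize extensively, whereas oligomers formed in detergent and then trapped in it stay fibril-free. Both give low traces.
2. Sample both conditions together after the control plateaus, so that age cannot explain a difference.
3. Prepare electron microscopy grids, because imaging does not depend on dye binding. Adsorb about 15 μM peptide onto glow-discharged carbon for one minute and stain with 0.75% uranyl formate.
4. Add a polymer-only grid, since empty particles resemble oligomers.
5. Compare several fields, because deposition is uneven. Many fibrils indicate under-reporting. Finding none supports suppression, but identifying the soluble species requires size exclusion chromatography and NMR or limited proteolysis.
6. Log only "reduced fluorescence" until imaging agrees, because triplicates cannot expose a shared bias.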